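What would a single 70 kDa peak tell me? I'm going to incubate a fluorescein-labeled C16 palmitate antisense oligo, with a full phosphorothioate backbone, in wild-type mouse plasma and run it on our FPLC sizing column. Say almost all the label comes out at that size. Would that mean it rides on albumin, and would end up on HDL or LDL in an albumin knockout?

Neither conclusion follows. Conjugates like yours can remain mainly at 60–80 kDa in albumin-knockout mouse plasma, possibly on histidine-rich glycoprotein or transferrin. Your peak could include albumin, but its position cannot tell you that.

Shortlist carriers by dividing binding-site concentration by Kd. Then run normal and confirmed albumin-free plasma side by side, with free-probe and unconjugated controls. A shift that reverses when you restore albumin points to albumin, while a persisting bound peak shows that other carriers can produce it. Report a "60–80 kDa complex" until selective depletion and add-back identify the protein.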